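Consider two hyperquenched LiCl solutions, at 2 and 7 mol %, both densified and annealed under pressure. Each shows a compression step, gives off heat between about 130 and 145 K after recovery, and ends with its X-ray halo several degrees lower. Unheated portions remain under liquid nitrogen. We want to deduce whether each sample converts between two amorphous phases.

Look first for a separate glass transition near 120 K in each dense sample. Any densified glass can expand and release heat once mobile, so end states cannot establish mechanism. Two phases, however, should soften at two temperatures, whereas one relaxing glass softens at one. Therefore, scan past the exotherm, avoiding crystallization, anneal at 128 K for 30 minutes, cool, and rescan. Relaxation predicts a concentrated solution's large 140 K step both times. Either mechanism can give it on rescanning alone. Because laboratories disagree, test your deduction with stepwise diffraction, where relaxation predicts smooth drift.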